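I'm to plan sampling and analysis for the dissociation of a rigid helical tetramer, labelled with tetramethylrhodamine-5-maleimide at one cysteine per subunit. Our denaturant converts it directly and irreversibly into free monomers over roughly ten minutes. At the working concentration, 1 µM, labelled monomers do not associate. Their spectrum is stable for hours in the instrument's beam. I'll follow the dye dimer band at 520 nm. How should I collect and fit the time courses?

Bleaching comes to mind with repeated readings, but hours of stability cover this experiment comfortably.

These are short-tethered reporters leaving a tight bundle, and relaxing a constraint can sometimes improve pairing. In an opening channel, rhodamine stacking can actually increase, probably because the dyes become free to face each other. That requires the loosened structure to keep them within touching distance. My subunits go straight to separate monomers, each with at most one dye, and don't associate afterwards. No amount of rotational freedom can stack a dye against a partner that has diffused away.

I can therefore read loss of the band as dissociation in the ordinary way. I'll record A520 every ten seconds for half an hour, in three independent runs. Then I'll fit each to an exponential decay with a plateau, inspect the residuals, and report the mean rate and its spread.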